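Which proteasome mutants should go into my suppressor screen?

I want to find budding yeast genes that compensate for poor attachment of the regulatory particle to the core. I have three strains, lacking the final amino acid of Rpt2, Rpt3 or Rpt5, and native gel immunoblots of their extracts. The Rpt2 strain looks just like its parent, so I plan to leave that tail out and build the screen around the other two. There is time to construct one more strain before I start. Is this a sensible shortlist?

A normal 26S band can come from a proteasome with a weakened interface. Cells contain about 1 µM proteasome, enough to keep particles together after a severalfold loss of affinity. The chaperone Nas6 exposes such weakness by dissociating these particles while sparing wild type.

Your Rpt2 allele would probably pass even that test. Each of these tails docks through a three-residue HbYX motif. Losing the final residue makes Rpt3 and Rpt5 mutants sensitive to Nas6, but Rpt2 needs the whole motif removed. Settle this before shortlisting.

1. Use your spare construction to delete all three Rpt2 residues. This matters most, because a negative from your present allele is ambiguous. The strain will be viable, with enough 26S to assay.
2. Make mutant and parental extracts in 1 mM ATP and 5 mM magnesium chloride. Avoid ATPγS here, since it hides nearly all of the effect.
3. Treat aliquots with 0, 0.1 and 1 µM Nas6. Expect Rpt2 to respond less than the others, and raise the dose if necessary. Wild type tolerates 10 µM.
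4. Run native gels and blot for both regulatory and core particles. Against each strain's untreated lane, look for doubly capped proteasomes falling as free regulatory particle rises. Peptidase overlays alone confuse dissociation with faulty gate opening.
5. Include your Rpt3 strain as a positive control and Rpn14 as a negative control protein. Hsm3 is unsuitable because it dissociates wild type too. Confirm that ATPγS preincubation blocks the response.
6. Overexpress Nas6 and score growth at high temperature. This checks the result in cells and shows whether you have a phenotype to suppress.

Keep Rpt2 on the list if the new strain responds. The evidence for this tail comes from qualitative gels and growth, without affinity measurements, so run both Rpt2 alleles together. Resistance alone would not prove normal docking.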